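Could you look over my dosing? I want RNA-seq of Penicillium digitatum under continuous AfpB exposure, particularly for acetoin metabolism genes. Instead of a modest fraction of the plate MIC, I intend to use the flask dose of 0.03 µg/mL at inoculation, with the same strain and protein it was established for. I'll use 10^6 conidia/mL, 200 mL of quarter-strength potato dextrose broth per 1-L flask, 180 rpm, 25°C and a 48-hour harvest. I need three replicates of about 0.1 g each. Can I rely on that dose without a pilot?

Yes. With that strain and those conditions, 0.03 µg/mL gives enough mycelium for RNA sequencing, and you can go straight to the experiment.

You are right to avoid the usual fraction of the MIC. The plate value is reportedly 4 µg/mL, but in these flasks a sixteenth of that prevents measurable growth. Your dose is roughly 1/130 of it and still reduces biomass by about 95%, so the main thing to prepare for is a small harvest.

First, count on approximately 0.05 g of fresh mycelium from each treated flask. Two flasks will just meet your target, so allow three per replicate. That makes nine treated flasks, plus three untreated ones.

Second, prepare a working dilution that lets you pipette 6 µg of AfpB accurately into each 200 mL culture. The nine flasks take 54 µg altogether. Add it when you add the conidia, and give the controls an equal volume of protein-free diluent.

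Third, keep the vessel, broth, inoculum, speed and temperature as you have described them. The dose belongs to that setup, and a change of strain or culture conditions would be the time for a pilot.

Fourth, filter at 48 hours, pool the flasks within each replicate, record the weight and freeze the material promptly. Sparse growth in the treated flasks is expected. Extract RNA from similar masses of treated and control mycelium.

Finally, report differences in the acetoin genes as responses to growth with AfpB, since direct effects and the consequences of stunting are inseparable here. If you later want the acute response, add 1 µg/mL to 48-hour mycelium for 1 or 3 hours. Hundreds of genes respond, some in the opposite direction from continuous exposure, so that is a separate experiment.

For your present question, set up the twelve flasks and dose nine of them at 0.03 µg/mL.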